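A microbiologist would naturally assume that an antimicrobial which barely diffuses stays where it was made. Yet after molten agar containing test bacteria is poured over the plate, some peptides inhibit growth in distant streaks, probably because the pour carries them along.

Cell culturists likewise expect a rinse to leave cells in place. But rinsing 293T cells that make gene-delivery vector tends to lower yields over the following days, probably by loosening the layer. In both cases, something secure at rest seems to yield under force.

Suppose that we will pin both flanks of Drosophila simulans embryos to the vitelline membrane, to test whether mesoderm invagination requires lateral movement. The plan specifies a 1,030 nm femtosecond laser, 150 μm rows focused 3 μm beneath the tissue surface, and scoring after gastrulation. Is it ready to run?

These pins, too, are made at rest and loaded later, with the furrow's pull replacing moving liquid. If they yield unseen, invagination will falsely suggest that lateral movement is dispensable. A rinse can be omitted, but this pull is the subject of the experiment, so the bond must withstand it.

In D. melanogaster, focusing 2–5 μm deep gives anchors that resist and then detach, whereas focusing at the epithelium–membrane interface gives anchors that last through invagination. Suspect the same here. Move the focus to the interface, following its curve along each row, and run a pilot through all of invagination. Proceed once kymographs show both rows staying still.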